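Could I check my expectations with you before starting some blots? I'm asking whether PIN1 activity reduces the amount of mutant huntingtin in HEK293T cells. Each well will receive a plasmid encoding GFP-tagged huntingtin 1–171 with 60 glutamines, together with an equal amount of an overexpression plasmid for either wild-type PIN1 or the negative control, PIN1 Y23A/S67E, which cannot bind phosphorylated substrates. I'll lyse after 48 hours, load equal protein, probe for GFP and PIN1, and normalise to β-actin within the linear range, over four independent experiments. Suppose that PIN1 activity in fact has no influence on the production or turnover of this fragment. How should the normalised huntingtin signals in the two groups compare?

Let's start with what sets the band intensity: how much plasmid gets in, how fast the fragment is made, and how fast it leaves the pool we can blot. Both groups receive the same huntingtin plasmid and the same amount of a nearly identical partner, so competition for transcription and translation should be matched. By your supposition, PIN1 activity changes neither production nor turnover.

That leaves us asking whether the mutant does something of its own. If it raised huntingtin, wild-type PIN1 would appear to lower it. One route would be interference with endogenous PIN1, but a protein that cannot bind phosphorylated substrates is poorly placed to compete for them. Even successful interference would do nothing here, since the fragment is indifferent to PIN1 activity.

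The other route is that the mutant misfolds and occupies chaperones or proteasomes. To mislead us, it would have to shift huntingtin by more than ordinary blot scatter, roughly 20%. If degradation sets the level, that means losing around a sixth of the cell's clearance of this fragment specifically because of two substitutions in a small protein. That is possible, but nothing given points to it, and I wouldn't predict it. Your PIN1 blot will show whether the two versions accumulate similarly, and an empty-vector group could help resolve any surprising difference.

We might also lose some of the 60-glutamine fragment into SDS-resistant aggregates. With matched synthesis and turnover, however, that loss should be similar on both sides, reducing both bands without separating them.

So we should expect essentially equal normalised huntingtin signals, with a wild-type to mutant ratio near 1. Individual experiments may fall roughly 10–20% either side, with no consistent direction across the four, while both groups show strong PIN1 overexpression.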